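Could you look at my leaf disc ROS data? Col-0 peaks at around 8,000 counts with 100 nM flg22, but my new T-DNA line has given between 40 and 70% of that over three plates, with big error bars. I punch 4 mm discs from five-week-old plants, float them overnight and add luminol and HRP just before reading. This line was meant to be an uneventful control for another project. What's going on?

Your line may really have a weaker response, since all three plates point the same way, but I wouldn't blame the disrupted gene yet. Going by your summary, my first bet is a difference in plant condition or sampling, as this assay can easily vary twofold between plants. Your protocol sounds standard.

If the three plates came from one sowing, they are close to being one experiment. Regrow both genotypes intermixed in the same trays, and take matching, fully expanded leaves from eight to twelve plants each. Use three or four discs per plant, avoid the midrib and alternate genotypes across the plate. Float discs overnight in their assay wells so that you don't wound them again, then replace the water with reaction mix using a multichannel pipette. Include mock wells, read for 40 to 60 minutes, and compare total counts as well as peaks, averaging by plant.

The next possibility is the genetic background, because T-DNA lines often carry extra insertions or rearrangements. Genotype every plant and plot them individually, since segregation could explain both the lower mean and the big error bars. Include wild-type siblings if you have them, as they are your most informative comparison. If they are also low, the cause lies outside your insertion, and backcrossing should remove it unless it is closely linked.

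Finally, the gene itself may affect the burst, perhaps indirectly through growth or leaf age. A second independent allele or complementation would establish that. Add 100 nM elf18 to the next run too: a defect confined to flg22 points towards FLS2, whereas a drop with both suggests shared components such as BAK1 or RBOHD, or general leaf physiology.

If the difference disappears with matched plants, carry on using the line. If it survives two independent sowings and your other project involves immunity or stress, choosing another control will be quicker than explaining this one.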